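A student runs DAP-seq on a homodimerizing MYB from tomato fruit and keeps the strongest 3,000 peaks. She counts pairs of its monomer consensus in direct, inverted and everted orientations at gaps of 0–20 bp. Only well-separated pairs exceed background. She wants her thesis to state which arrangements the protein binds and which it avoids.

**Can she say that it avoids tight arrangements?** She cannot yet. Close packing can make one half-site unrecognizable, hiding even the commonest dimeric site. Allowing one mismatch is unlikely to recover it.

**What should she search with?** She should learn whole dimer matrices de novo from high-throughput SELEX, using full-length protein and long random inserts, then compare hits in real and shuffled peaks.

**How does she show that an unfamiliar half matters?** She changes its informative bases in the matrix and rescans. A severalfold drop in matches supports its contribution.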